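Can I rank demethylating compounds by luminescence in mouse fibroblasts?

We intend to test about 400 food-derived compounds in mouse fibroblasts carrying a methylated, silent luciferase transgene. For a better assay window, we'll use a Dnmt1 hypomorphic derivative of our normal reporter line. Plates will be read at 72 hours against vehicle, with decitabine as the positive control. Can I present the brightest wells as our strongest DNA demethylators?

You need a methylation measurement to make that claim. In human cancer cells with very little DNMT1, in a truncated form, inhibitors of EZH2, EED or class I HDACs can turn on a methylated reporter by themselves. They act through histone marks and leave the promoter methylated, and the reporter looks perfectly silent until the drug is added. Whether a mouse hypomorph shares this sensitivity is unknown, so test yours.

Plate the hypomorph beside its parental line. Treat each for 72 hours with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, in separate wells, and read expression. If tazemetostat or mocetinostat raises it, expect some bright wells that involve no demethylation. If decitabine is the only one that works, such hits are less likely at your transgene.

With either result, bisulfite-sequence the transgene promoter from vehicle cells and from cells treated with each lead. Use brightness to choose what to sequence, then rank your demethylators by how far methylation falls.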